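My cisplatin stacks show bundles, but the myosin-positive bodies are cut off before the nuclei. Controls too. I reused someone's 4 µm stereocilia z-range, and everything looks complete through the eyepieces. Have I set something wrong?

Yes, the z-range is almost certainly too shallow. Four microns covers the bundles and the tops of the cells, but the nuclei lie well below that. Everything looks complete through the eyepieces because you can focus through the whole depth, so your samples should be fine.

1. In live scan, use the myosin and nuclear channels to set the start about 2 µm above the bundles and the end a few microns below the deepest hair cell body. Expect roughly 25 to 40 µm in a neonatal explant.
2. Check both inner and outer hair cells across the field, and reset the limits for every field, since the tissue rarely lies flat.
3. Check the inherited step size too. About 1 µm is enough for counting at 40x with a 1 Airy unit pinhole, whereas fine stereocilia steps will cost time and bleach the sample.
4. Take one control stack and confirm in the orthogonal view that the cell bodies close off beneath their nuclei, then save the settings under your own name.

If the signal fades with depth despite the longer range, check that the immersion medium suits the objective and mountant, then try depth compensation.

Reimage the same slides before counting survival, because cisplatin-damaged cells can lose their bundles and sit lower in the epithelium. The existing stacks are still useful for bundle morphology.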